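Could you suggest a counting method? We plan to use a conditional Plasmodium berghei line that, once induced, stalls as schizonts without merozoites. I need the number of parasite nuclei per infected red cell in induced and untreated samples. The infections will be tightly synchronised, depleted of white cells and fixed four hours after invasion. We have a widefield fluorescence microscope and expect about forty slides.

Stray leukocyte DNA is what most people would fret about, but your depletion covers that.

What gives me pause is inferring finished objects from a sign that can precede them, which inflates counts whenever the remaining step fails. Artificial membrane vesicles, similarly, can pass electrons yet make little ATP, probably because protons leak. In stalled schizonts, separate DNA spots may be segregated chromosome sets inside a nucleus that never divided.

For that to happen, however, the parasite must have copied its genome. At four hours yours are rings, many hours short of replication, with one genome in one nucleus. There are no sister sets to mistake for extra nuclei.

Use the ordinary method, then. Stain with Hoechst 33342, find the infected cells, and count each parasite DNA body as a nucleus, keeping exposure and scoring rules the same for both groups.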